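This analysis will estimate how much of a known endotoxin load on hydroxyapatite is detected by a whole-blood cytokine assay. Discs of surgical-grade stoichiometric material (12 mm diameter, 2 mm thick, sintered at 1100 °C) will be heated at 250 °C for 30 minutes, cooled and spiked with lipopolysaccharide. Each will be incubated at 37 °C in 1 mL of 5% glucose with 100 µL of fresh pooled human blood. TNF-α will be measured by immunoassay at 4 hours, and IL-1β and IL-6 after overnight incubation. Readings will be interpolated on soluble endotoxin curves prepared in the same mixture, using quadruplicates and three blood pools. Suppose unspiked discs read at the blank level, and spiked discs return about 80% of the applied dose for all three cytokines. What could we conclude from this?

Recovery will be calculated as the interpolated endotoxin divided by the applied dose, separately for each cytokine and blood pool. Because the standards use the same blood and glucose mixture, effects of the medium are already built into the curves. Blank-level readings from unspiked discs indicate that the ceramic does not itself trigger appreciable cytokine release.

Those blanks alone would not exclude a toxic leachate, since dead cells could also be silent. For toxicity to distort the estimate, however, the discs would have to release something harmful within hours. Stoichiometric hydroxyapatite sintered at 1100 °C is very poorly soluble near neutral pH and yields only small amounts of calcium and phosphate, both already present in blood. Sintering also leaves no organic residue to leach. The supposed results point the same way. Progressive cell death should depress the overnight cytokines more than TNF-α at 4 hours, or shift IL-1β relative to IL-6, whereas all three return the same high recovery. Leachate toxicity is therefore not a credible influence on the result.

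We will report the mean recovery with its variation across the three pools. A 20% shortfall is modest for a cell-based assay and lies well within the customary 50–200% range for spike recovery. We could conclude that the assay detects about 80% of the endotoxin applied to these discs at the tested load, with little interference from the material.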